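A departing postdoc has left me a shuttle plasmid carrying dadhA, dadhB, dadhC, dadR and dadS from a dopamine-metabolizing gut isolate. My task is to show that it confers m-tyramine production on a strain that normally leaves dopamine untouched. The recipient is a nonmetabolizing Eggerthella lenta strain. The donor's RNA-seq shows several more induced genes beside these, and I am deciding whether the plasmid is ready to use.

Dehydroxylase activity depends on accessory genes as well as subunits, and annotations do not reliably identify them. In Gordonibacter, that would oblige me to transfer the whole co-induced cluster, including dadhD–H. My recipient is Eggerthella, though, where the subunits and regulators can suffice, presumably because the cell provides the remaining partners. I have no reason to rebuild. I will introduce the plasmid as it stands, grow transformants anaerobically with dopamine, and measure m-tyramine by LC–MS/MS beside an empty-vector control.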